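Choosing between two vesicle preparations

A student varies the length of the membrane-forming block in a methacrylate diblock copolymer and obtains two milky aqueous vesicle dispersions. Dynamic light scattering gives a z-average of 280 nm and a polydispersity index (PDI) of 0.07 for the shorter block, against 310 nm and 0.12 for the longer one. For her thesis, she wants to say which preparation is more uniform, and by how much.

Both width figures come from light scattering alone, and they differ by only 0.05. PDI reflects a faint curvature in a signal dominated by strong scatterers. A few aggregates can raise it, while many small spheres go unnoticed. The 0.07 sample may therefore be the broader one, and √PDI is no dependable width.

She should first look for mixed shapes by transmission electron microscopy, then record small-angle X-ray scattering at about 1% w/w, reaching below q ≈ π/R, where R is the mid-membrane radius. Several fringes signal uniformity. For single-walled, unaggregated vesicles, she fits separate Gaussian distributions of R and membrane thickness T, allowing for instrumental smearing and fixing the stabilizer's Rg at √(contour length × Kuhn length/6).

The thesis should compare σR/R, the relative standard deviation of the radius. Around 15% is fairly narrow and around 30% is broad, although these guides come from limited evidence and should be checked against her images. Comparing 2(R + T/2 + 2Rg) with the z-average tests only the size. Without X-ray access, she can measure several hundred vesicles by cryogenic electron microscopy.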